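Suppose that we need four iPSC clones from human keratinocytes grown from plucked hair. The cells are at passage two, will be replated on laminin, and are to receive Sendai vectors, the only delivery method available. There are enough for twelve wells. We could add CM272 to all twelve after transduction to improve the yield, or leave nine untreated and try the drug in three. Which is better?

Treating everything makes the whole run depend on a drug being compatible with ongoing RNA replication. When a drug induces the cell's defences against viruses, a replicating vector may be lost, and every well shares that fate.

In fibroblasts, CM272 raises interferon response genes, which probably accounts for its ability to abolish Sendai reprogramming. It does so despite helping episomal plasmids and roughly tripling lentiviral yields. Whether keratinocytes respond alike needs checking, but twelve treated wells could all be empty.

We therefore take the second option and rely only on the nine untreated wells for clones. In the other three, we use 200 nM for 48 hours, then compare OAS1, MX1 and MX2 with untreated cells and follow vector RNA and viability for a week. If those genes rise, we plan for zero colonies from the combination and leave CM272 out of production.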